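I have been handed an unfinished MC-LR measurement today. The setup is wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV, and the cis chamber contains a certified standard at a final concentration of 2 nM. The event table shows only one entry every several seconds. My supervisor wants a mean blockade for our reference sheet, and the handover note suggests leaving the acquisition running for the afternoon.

Sparse events arise either because molecules seldom arrive or because the pore is seldom free. Aerolysin holds microcystins for a long time, so micromolar MC-LR, or just 50 nM MC-LY or MC-LW, can leave it stuck in two-level blockades. That would call for dilution. But I have only MC-LR at 2 nM, far below its usual 50 nM, and 100 mV suits this congener. Slow arrivals are exactly what I should expect. I will keep recording as suggested, collect over 500 events across at least three pores, and fit a Gaussian to the blockades.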